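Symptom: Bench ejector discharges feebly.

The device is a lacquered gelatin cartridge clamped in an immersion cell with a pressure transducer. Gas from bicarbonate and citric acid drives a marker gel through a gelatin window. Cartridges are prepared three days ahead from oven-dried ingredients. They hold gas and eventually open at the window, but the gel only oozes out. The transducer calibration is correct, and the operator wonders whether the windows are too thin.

Probable cause: Suspect the dried acid before changing the windows. Little liquid crosses the lacquer, so the water in citric acid monohydrate helps generate the gas. Without it, pressure rises slowly while the wet window apparently softens. The window then yields late, at perhaps less than half the pressure it would otherwise hold.

Remedy when a later discharge is acceptable:

1. Return to undried monohydrate. This is the most important change. Weigh 1.2 parts bicarbonate per part of acid, about 420 mg in total for a size 000 shell.
2. Blend, load and close the cartridges in a nitrogen-purged box at 15–19% relative humidity, sealing the seams with UV-curing glue. Dry ingredients cannot make up for humid assembly air.
3. Heat-seal them in foil before they leave the box.
4. Hold them at room temperature for up to about three days. Avoid refrigeration and desiccant, which embrittle the shells.

Remedy when discharge time must also be stable:

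1. Keep the same air control and packaging, but vacuum-dry the acid at 55 °C for three nights.
2. Substitute a more water-permeable polyurethane for the lacquer next to the powder. Do not expect this alone to help.
3. Shield the body and window with three dips in 7% enteric polymer in ethanol, using a grade that dissolves above pH 5.5. This can double the burst pressure or better.
4. Allow 30 minutes in simulated gastric fluid for pressure to accumulate, then change to intestinal fluid. Shells may split after about an hour in acid.

Verification: These settings rest on limited work with UV-crosslinked shells and 0.5 mm outlets. Log pressure over time for at least five new and five stored cartridges, with assembly humidity, lag, slope and failure site. Clumps and wall holes point to reaction in storage, while a long lag with sound walls points to insufficient water. Confirm that the pressure is actually enough to expel the gel.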